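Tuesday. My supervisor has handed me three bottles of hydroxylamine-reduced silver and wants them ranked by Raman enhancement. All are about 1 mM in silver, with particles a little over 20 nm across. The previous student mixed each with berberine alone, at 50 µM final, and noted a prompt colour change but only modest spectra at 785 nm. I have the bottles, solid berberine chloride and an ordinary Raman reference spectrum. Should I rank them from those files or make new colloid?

Neither yet. With no salt present, berberine decides which aggregates form, and 50 µM is on the weak plateau. I expect several times more signal near 1 µM. I cannot keep diluting, though, because it disappears around 0.1 µM.

The old numbers would also understate the enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), since the concentration includes all the unadsorbed berberine. The colour change does not reassure me, as overdosed silver aggregates too. Could I calculate a monolayer instead? Reasonable particle counts give anything from about 0.2 to 5 µM, which covers the whole peak.

So I will put 25 µL of 20 µM berberine into 475 µL from each bottle, measure straight away and integrate 1242-1308 cm⁻¹. That optimum is only coarsely known, so I will check 0.5 and 2 µM in fresh portions and see which dose gives the strongest extinction band near 700 nm. Then I will rank the bottles at one shared concentration and mixture age, treating gaps of 5-10% as scatter. Nothing gets discarded before that.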